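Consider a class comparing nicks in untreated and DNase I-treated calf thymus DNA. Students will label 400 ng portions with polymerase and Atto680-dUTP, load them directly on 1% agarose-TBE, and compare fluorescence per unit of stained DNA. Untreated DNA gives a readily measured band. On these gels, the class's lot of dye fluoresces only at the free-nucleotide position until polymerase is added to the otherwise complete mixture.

Direct loading is appropriate here. It misleads when a dye stock contains fluorescent impurities that run near genomic DNA, as limited experience shows for CF680R-dUTP consistently and for some Atto680-dUTP lots. Reactions made with those stocks call for cleanup, for example on a P30 spin column.

This lot leaves the DNA region dark without polymerase, while even untreated DNA labels measurably. The band therefore reflects incorporation, and the gel suffices to separate free nucleotide. The students should load as planned, scan at 700 nm, stain, and compare the normalized signals.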